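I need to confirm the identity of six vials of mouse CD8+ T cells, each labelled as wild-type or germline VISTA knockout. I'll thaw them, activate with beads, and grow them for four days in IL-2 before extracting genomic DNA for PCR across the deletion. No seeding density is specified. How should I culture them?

I'm distinguishing positives from negatives after a spell in culture, and growth conditions can erase a distinction that rests on expression. That is a real possibility with VISTA. These blasts retain it when crowded, but below about 3 × 10⁶/mL it leaves the surface within 24 hours, so wild-type cells can stain like knockouts.

To mislead me, though, the loss would have to reach my readout, and I am reading DNA. A wild-type cell has an intact allele whether or not it displays the protein. I'll split to the usual 0.5–1 × 10⁶/mL, harvest on day four, and run the PCR alongside known wild-type, knockout and no-template controls.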